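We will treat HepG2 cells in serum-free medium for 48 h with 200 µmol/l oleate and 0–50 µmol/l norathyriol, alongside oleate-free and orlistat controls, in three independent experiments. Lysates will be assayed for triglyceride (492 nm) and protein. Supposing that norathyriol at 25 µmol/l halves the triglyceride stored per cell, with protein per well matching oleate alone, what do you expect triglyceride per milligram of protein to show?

A reading at 492 nm implies the usual lipase, glycerol phosphate oxidase and peroxidase assay. Norathyriol is a catechol-bearing xanthone, so it could consume peroxide and suppress colour, exaggerating the fall in triglyceride. However, most of it leaves with the medium and washes. As a rough estimate, 1 ml at 25 µmol/l contains 25 nmol, and retaining 1% would put 0.25 nmol against tens of nanomoles of triglyceride. Serious interference would require much greater retention of the unconjugated compound, which is unlikely in washed, metabolically active cells. Its own absorbance lies mainly in the ultraviolet, and such traces would also add little to the protein reading.

Oleate and any albumin carrier could remain on the cells or plastic. Free oleate has no glycerol backbone and gives no triglyceride signal, while residual albumin should be small after washing and similar across oleate-treated wells. Neither should appreciably shift the ratio.

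Orlistat is lipophilic and inhibits lipases covalently, so carry-over could inhibit the kit's lipase and make that control read low. A triglyceride spike into its lysate would reveal this, but the norathyriol comparison does not depend on those wells.

Triglyceride per milligram of protein should therefore fall to about 50% of the oleate-only value at 25 µmol/l norathyriol. With protein per well unchanged and no reason to expect altered protein per cell, the normalized measurement should track the halving of stored triglyceride.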